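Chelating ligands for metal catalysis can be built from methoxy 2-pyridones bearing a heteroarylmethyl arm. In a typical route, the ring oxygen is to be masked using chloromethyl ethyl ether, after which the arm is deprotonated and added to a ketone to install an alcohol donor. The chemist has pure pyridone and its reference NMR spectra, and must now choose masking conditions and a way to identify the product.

Use diisopropylethylamine (2 equivalents) and the chloromethyl ether (3 equivalents) in dry DMF for 3 hours at room temperature, observing volatile-carcinogen precautions. Oxygen should be favoured severalfold. Less polar solvents can favour nitrogen, and the customary silver carbonate may give nothing but N-product. That isomer can colour normally with LDA yet refuse the ketone. These trends have a slender basis, so check each new ring by carbon NMR: the new O-linked methylene resonates near 91 ppm, against 71–78 ppm when N-linked. Separate the O-ether and test the addition on a small portion.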